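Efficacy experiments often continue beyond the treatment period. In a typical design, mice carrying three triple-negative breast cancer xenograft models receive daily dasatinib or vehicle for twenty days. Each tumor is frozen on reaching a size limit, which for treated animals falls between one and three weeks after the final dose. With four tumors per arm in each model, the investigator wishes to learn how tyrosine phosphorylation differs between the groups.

A tumor's phosphorylation state can reflect chronic treatment long after the drug has left the circulation. Following weeks of dasatinib, suppression may span this entire collection window. Rejecting the samples on the basis of half-life therefore wastes informative tissue, and they should be analyzed before the experiment is repeated.

Isobarically tagged peptides are enriched with phosphotyrosine antibodies and then by metal affinity. Loading factors are taken from supernatant channel medians so that an overall reduction is retained. The effect at each site is log2(treated intensity / mean vehicle intensity), calculated within a model, tested across models with Benjamini–Hochberg correction, and checked for a consistent sign.

The expected result is a concerted reduction at Src family kinases, their substrates, and additional targets such as DDR1 and ephrin receptors. Tumor size, protein abundance and immune content should be examined as alternative explanations. The reduction can occur in tumors that regrew on treatment, and bulk RNA sequencing may reveal no common counterpart.

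Evidence remains limited and may not apply to short courses or other inhibitors. Plotting the ratios against days since dosing gives a first indication of duration, which scheduled collections can then test.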